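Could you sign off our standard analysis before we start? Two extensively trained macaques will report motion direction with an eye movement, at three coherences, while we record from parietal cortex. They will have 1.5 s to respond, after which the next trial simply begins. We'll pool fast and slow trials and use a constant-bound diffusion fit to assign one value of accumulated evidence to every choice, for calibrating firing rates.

Assigning one value assumes that the standard for committing holds still while a well-rehearsed time allowance runs down. A decider that has learned the allowance has reason to commit on less as the remainder shrinks, since waiting it out earns nothing.

If your monkeys do so, you will credit their late choices with evidence they never had, and the calibration will be distorted. Practised humans can behave this way under unpenalized windows: they seldom fail to answer, and their accuracy slopes down to around chance at the deadline, even with easy motion. A falling evidence requirement is the probable reason. Results differ among labs, however, and carrying that endpoint over to your animals is conjecture.

Please hold off pooling until you have checked. Count omissions for each animal and coherence, fit a piecewise logistic curve to trial-by-trial accuracy against response time, and read it at 1.5 s. Distrust that estimate if responses hardly ever come near the limit. Look for a steep drop, a near-chance endpoint and scarce omissions together, since variable drift alone also lowers late accuracy. Then fit models with and without rising urgency, both with drift variability. If urgency better predicts misses and late errors, assign each choice the bound's height minus the urgency signal at its decision time.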